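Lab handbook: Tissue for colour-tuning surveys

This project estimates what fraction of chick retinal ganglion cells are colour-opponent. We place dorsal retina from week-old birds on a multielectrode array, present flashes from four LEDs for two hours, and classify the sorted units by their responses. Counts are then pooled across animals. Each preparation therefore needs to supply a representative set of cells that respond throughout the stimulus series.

In bird retina, one small injury can launch spreading depression, a depolarising wave that suppresses responses across the piece. Cells silenced during one colour could be misclassified.

1. Dissect under infrared in oxygenated, high-magnesium Ringer. Take a 4 mm dorsal slab, avoiding the pecten, optic disc and area centralis, which record poorly.
2. Flatten it ganglion-side down on filter paper, peel away the outer coats and pigment epithelium, and resubmerge to free it. Note any folds, since these are injuries.
3. **Cut 2–3 mm of never-folded retina and round every corner.** Corners tend to start waves despite the magnesium. Go smaller if necessary, because a retained fold endangers every unit.
4. Sketch the orientation, since notches add corners.
5. Transfer by spoon and smoothly trim off forceps damage. Mount ganglion-side down, allow 30 minutes for attachment, and perfuse with normal-magnesium Ringer at 37 °C.
6. Watch for a milky front, and repeat a reference flash between colours. Rounding rests on bench experience, so confirm stability before classifying cells.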